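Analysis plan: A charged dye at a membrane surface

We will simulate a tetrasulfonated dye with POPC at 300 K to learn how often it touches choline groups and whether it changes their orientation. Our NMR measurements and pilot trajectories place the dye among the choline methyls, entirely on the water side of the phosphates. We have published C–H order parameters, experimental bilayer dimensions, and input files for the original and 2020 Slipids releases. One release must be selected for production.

Simulated contacts depend on the conformations of the lipid segments that a solute touches. For a molecule lodged near the esters, choosing by headgroup accuracy can mislead, because the 2020 refit worsens sn-1 order and brings both esters to one depth without altering the area. Upper-chain order and ester positions would then decide the matter.

Our dye stays outside the phosphates, and none of our measurements refers to an ester. We will therefore make the usual choice, the release with the best headgroup and glycerol order.

1. We will run dye-free bilayers with both releases under identical conditions, using Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm for both cutoffs.

2. After discarding equilibration, we will calculate S = ⟨3cos²θ − 1⟩/2 for every headgroup and glycerol hydrogen, where θ is the angle between its C–H bond and the bilayer normal.

3. We will average the absolute deviations from NMR over that region alone, since a whole-lipid average is dominated by the chains. We will also check whether the difference between the two glycerol g1 hydrogens is reproduced.

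4. We will compare area per lipid, head-to-head thickness and Luzzati thickness with experimental values interpolated to 300 K. Luzzati thickness spans the points where water density drops to half its bulk value.

5. We will adopt the release with the smaller headgroup and glycerol error, which we expect to be the update. We will then add the dye, count its choline contacts, and compare headgroup orientation with that in the dye-free bilayer.

Our report will mention the update's poorer sn-1 chain as a weakness outside the region studied. Experience with these releases covers few conditions, so our own comparison in step 3 will confirm the selection. No extra production runs are needed to resolve chain-specific contacts.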